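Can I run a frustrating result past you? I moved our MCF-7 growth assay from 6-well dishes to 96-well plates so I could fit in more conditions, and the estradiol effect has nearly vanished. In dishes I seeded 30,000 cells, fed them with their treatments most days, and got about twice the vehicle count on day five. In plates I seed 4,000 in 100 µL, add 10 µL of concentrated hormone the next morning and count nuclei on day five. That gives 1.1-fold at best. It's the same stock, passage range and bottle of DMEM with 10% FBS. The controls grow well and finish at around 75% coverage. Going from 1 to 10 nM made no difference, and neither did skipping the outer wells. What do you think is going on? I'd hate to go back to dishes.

My best bet is that the cells are conditioning their medium. You now seed about four times as many per area and no longer feed them, so secreted factors can build up, driving control growth and blunting the estradiol response even below confluence. Feeding your dishes removed these, whereas extra hormone doesn't.

Seed about 1,000 cells in 100 µL. The next morning and every day after, replace essentially all the medium with 100 µL of warm medium containing 1 nM estradiol or vehicle. Do a few wells at a time, pipetting gently against the wall. Controls may grow more slowly, but check that you aren't washing cells off. On one plate, compare 1,000 and 4,000 cells, fed and unfed, each with its own vehicle, counting on days three and five to see which change matters.

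If the effect stays small, deprive the cells for three days in phenol red-free medium with 5% charcoal-stripped FBS and assay in that, to lower background estrogen. You shouldn't need to go back to dishes.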